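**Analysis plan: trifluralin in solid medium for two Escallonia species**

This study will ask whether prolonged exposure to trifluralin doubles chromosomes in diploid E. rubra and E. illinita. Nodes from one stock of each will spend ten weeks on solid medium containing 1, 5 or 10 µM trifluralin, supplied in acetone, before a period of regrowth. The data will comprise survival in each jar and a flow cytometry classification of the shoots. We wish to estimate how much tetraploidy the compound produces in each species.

**Reference group.** Each species will also have a 0 µM group, scored for ploidy exactly like the others. Nodes will be randomly assigned across several jars at each of the four concentrations. Acetone will be held at 0.04% throughout, with identical exposure and transfer schedules.

**Rationale.** Raw percentages would assign every polyploid to trifluralin. Yet one accession of E. rosea gives a few after drug-free liquid treatment. Such shoots are not known from our two species or from solid-medium controls, but a low rate could escape notice, so we will measure it. Yield can also level off from the lowest dose. Without a zero, three similar yields could mean either that all the doses worked or that none did.

**Sampling.** We will plant enough nodes to leave approximately 60 surviving controls per species. One shoot per survivor in every group will be classified as diploid, tetraploid or mixoploid. Survival will be reported for each group.

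**Primary estimate.** Within each species, the effect at a given dose will be the tetraploid proportion at that dose minus the proportion at 0 µM. Each difference will carry a 95% Newcombe interval, replaced by an interval that allows for clustering if jars differ appreciably. Mixoploids, which can be plentiful under continuous trifluralin, will be analyzed separately in the same way.

**Dose response.** We will test for increasing yield with concentration by logistic regression, allowing for jar variation.

**Reading the controls.** Sixty diploids out of 60 will indicate that background is probably less than 5%, and yields far above this will need little adjustment. Polyploid controls will demonstrate a background without identifying its cause. The subtraction applies whether it originates in the starting tissue, the handling or normal regrowth.

**Decision rule.** Where neither a clear excess over the control nor a clear rise with dose emerges, we will list any polyploids recovered and describe the compound's contribution as unresolved. Where either emerges, we will attribute that excess or rise to trifluralin.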